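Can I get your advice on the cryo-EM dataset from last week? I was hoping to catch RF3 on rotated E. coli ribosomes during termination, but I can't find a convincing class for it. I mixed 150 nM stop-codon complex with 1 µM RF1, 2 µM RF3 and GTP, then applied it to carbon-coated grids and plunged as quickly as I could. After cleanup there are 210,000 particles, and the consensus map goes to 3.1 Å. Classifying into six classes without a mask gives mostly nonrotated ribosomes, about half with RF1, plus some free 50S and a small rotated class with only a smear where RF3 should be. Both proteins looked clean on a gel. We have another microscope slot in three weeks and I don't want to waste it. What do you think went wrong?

Most likely very few ribosomes were in that state when you froze them. With GTP, RF3 leaves within a second or two of rotation, so I'd trap it next time. You may also have plunged too early, especially if the sample was cold.

- Replace GTP with 1 mM GDPCP or GDPNP, preincubate it with RF3, and raise RF3 to about 5 µM.
- Incubate the mix for a minute or two at 30 to 37°C before plunging. Newly terminated ribosomes seem to need an activation step before rotating, which RF3 can't hurry. It takes tens of seconds at 20°C but about a second at 30°C. Compare with a quickly plunged grid.
- Use Api137 (about 50 µM) only on separate grids, if you also want both factors bound. It holds RF1 on the ribosome but inhibits rotation.
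- Confirm peptide release before adding RF3, since rotation needs deacylated P-site tRNA. Avoid catalytically dead RF1.

Meanwhile, pool the 70S particles and classify without alignment, using a soft mask around the RF3 site and signal subtraction. Repeat on the rotated subset. Six unmasked classes could easily hide a small population, and that smear may be real.

Before the slot, pellet complexes through sucrose with GTP or the analog and blot for RF3. Retention only with the analog supports the turnover explanation. If neither works, check ribosome-stimulated GTPase activity, since a clean gel doesn't show that RF3 is active. If it binds but is missing on screening grids, try unsupported holes with more concentrated ribosomes.

As a fallback, freeze puromycin-treated complexes with RF3 and analog but no RF1. That is your simplest route to a rotated RF3 class.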